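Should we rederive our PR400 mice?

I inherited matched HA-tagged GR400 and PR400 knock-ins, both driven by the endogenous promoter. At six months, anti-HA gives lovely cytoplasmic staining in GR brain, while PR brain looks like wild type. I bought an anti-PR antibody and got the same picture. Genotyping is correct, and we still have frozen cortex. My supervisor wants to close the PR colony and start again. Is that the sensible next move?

Best answer: Keep the colony. Long polyPR made from an endogenous promoter can give exactly those images while being expressed. Your two negatives are not independent, since each depends on sufficient accessible epitope after fixation. The GR result only shows that your HA procedure works on polyGR.

Use the frozen cortex to decide:

1. Measure RNA by RT-qPCR from a shared upstream exon junction to the tag. Compute 2^(−ΔΔCt) using a housekeeping gene, with GR400 as calibrator.
2. Homogenize another piece in RIPA plus 2% SDS. Sonicate, then clear at 13,000g for 20 minutes at room temperature.
3. Put the supernatant through a sensitive PR sandwich immunoassay, such as electrochemiluminescence. Include wild type for background and GR400 for specificity.

A positive lysate means the protein is present, with its location unknown. Show your blank images beside those measurements and keep phenotyping, because unstainable mice can still lose motor neurons. A negative lysate calls for checking assay sensitivity and repeat integrity.

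Evidence for this behavior is limited, its cause is unsettled, and no staining fix has been demonstrated.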